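When you make mixed-lipid vesicles through an emulsion and their composition matters, the product can differ from the mix you weighed out. This happens when small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles are fused with Mg²⁺ inside droplets in FC-40 oil containing Krytox and a PEG–PFPE surfactant, released with perfluorooctanol and collected by centrifugation. The finished, roughly 450 nm vesicles retain DOPC and the dye only about a third as well as DOPG. By calculation, that more than doubles the DOPG fraction, so quoting the starting ratio understates their anionic lipid content.

The shift belongs to the whole workflow, including emulsification, overnight release and the spins. One possible explanation is that DOPC and the dye partition into the oil more than DOPG does. Another is that the spins recover a DOPG-rich subset. The finished vesicles also have a more negative zeta potential, probably from the extra DOPG. Residual anionic Krytox could do the same, so zeta potential alone cannot establish composition.

Compare the finished vesicles with their starting mix by LC-MS/MS, using EquiSPLASH internal standards at 0.05 μg/mL per lipid. Divide each lipid's final standardized signal by its initial one, then normalize to DOPG to get its relative retention, r. The dye's value is rougher because it has no matched standard. If the ratios are unchanged, no correction is needed.

If they shift, the first thing to try is starting with more of the poorly retained lipids, keeping the rest of the workflow fixed. For target fractions tᵢ, estimate starting fractions as xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). With r at one third for DOPC and the dye, a 15% DOPG target suggests starting near 5.5%. This assumes that retention stays constant as the mix changes, so treat the batch as a pilot and remeasure it. Size and count the vesicles too, since lowering DOPG may reduce fusion and yield: starting with 15% gives about half as many as starting with 30%.

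Don't assume that the shift or its size carries over to other lipid mixes, oils or surfactants, to shorter release, or to unpelleted or giant vesicles. Check first in those cases.

Starting at the target ratio is still right for small vesicles of this mix made by hydration and 100 nm extrusion, which show no detectable shift. An uncorrected mix is also fine when only size and particle count matter and you measure both directly.

If your conclusions depend on the lipid ratio, use 100 nm extrusion where small vesicles of this mix will do. If you need the larger, droplet-fused vesicles, measure the finished ratio before you report it or adjust the recipe.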